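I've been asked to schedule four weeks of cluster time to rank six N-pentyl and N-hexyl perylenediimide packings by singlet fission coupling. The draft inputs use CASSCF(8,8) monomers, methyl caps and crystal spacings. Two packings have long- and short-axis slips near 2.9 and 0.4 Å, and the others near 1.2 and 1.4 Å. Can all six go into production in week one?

The schedule assumes that a model adequate for one molecule is adequate for a pair. But atoms that do little at home may sit against the partner, and trimming them can alter the interaction without any sign in the monomer.

My two strongly slipped packings probably have such contacts, which methyl can't reach. Their couplings could come out high or low, and I'd spend the month refining a wrong order.

So week one goes to validation, since chains over a neighbouring core can change the coupling up to twofold even with excitation energies intact. I'll inspect all six untrimmed dimers. Wherever a chain touches, I'll keep it through the contacting atoms, ethyl at minimum, oriented as in the crystal. I'll compare each such coupling with the full chain's at one cheap level, lengthen any cap that disagrees, and start production in week two.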